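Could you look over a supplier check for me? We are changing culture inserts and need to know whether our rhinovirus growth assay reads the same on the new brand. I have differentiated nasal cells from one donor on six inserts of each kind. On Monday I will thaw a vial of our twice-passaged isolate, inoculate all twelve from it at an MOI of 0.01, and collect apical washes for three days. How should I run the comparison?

A hasty result would blame the brand for unequal dosing if the membranes hold different cell numbers, so count a spare insert of each first.

Your single MOI is fine. A dose series down to 0.001 matters when groups receive different stocks, because unequal loads of defective interfering particles can mimic a growth difference at 0.01. Your twelve inserts share one vial and therefore one particle mixture. Give each 0.01 infectious units per cell, compare log titers over time with insert as a random effect, and report the brand difference with its confidence interval.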